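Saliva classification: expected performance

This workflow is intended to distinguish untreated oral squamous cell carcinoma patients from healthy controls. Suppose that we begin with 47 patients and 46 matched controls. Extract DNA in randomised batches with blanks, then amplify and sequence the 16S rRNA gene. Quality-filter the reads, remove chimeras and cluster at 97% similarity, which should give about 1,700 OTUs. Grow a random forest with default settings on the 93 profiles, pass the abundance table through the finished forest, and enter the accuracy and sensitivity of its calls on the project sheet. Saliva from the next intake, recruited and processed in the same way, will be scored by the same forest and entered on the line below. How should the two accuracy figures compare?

If the classifier disappoints on the next intake despite clean blanks, matched controls and randomised batches, the place to look is a step that those precautions never examine. They guard against contamination and confounding, but say nothing about how accuracy was calculated. Here, the first figure comes from passing the same 93 profiles through the forest that was grown on them.

A default random forest grows its trees until the leaves are essentially pure. Each profile appears in the bootstrap sample of about 63% of the trees, and those trees almost always return its correct label. That is already a majority, whatever the remaining trees decide. With about 1,700 OTUs available to separate 93 people, the forest would score at or near 100% even if the diagnoses were shuffled. This inflation is practically certain under the stated procedure. It would be avoided by out-of-bag prediction, in which each profile is judged only by trees that never saw it, but supplying the table to the finished forest uses every tree.

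Drift between intakes could also lower the second figure. With recruitment and processing unchanged, however, it is likely to be a smaller contributor, and the drop would be expected without any drift at all.

The first line should therefore show about 100% accuracy and sensitivity, and the second should be lower, probably substantially. How much lower depends on the real microbial signal, about which the first figure says nothing, so the gap should not be read as deterioration of the assay. The first entry should be replaced with out-of-bag or cross-validated performance, with any feature selection kept inside the folds. That estimate should be broadly comparable with the next intake's accuracy, provided that the new reads are assigned to the same OTU definitions.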